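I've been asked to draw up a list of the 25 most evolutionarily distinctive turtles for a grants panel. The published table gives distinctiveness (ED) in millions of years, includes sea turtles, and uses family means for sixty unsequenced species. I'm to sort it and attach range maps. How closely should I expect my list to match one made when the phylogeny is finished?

Some of these numbers describe the species beside them, and others are averages lent by other species. An average carries its source group's properties wherever it goes. I remember this from worm gonads, where nuclei supposedly advance one row per hour. That figure includes the fast early stages, so it underestimates transit time through the slower late ones.

Here the lenders are sequenced turtles. An unsequenced member of a young genus probably inherits credit for ancient branches elsewhere in its family. Analogy won't give me the overall error, but I know that such means can run about 40% high, even while tree-derived scores hold up. So I expect some imputed entrants to drop out eventually, having kept better candidates from funding. Labs' findings are mixed, and I need to check this table.

I won't sort the two kinds of score as equals. I'll flag the sixty, take the best-sampled dated phylogeny, fix its molecular topology, and sample complete trees with each missing turtle constrained to its genus or family. On each tree I'll calculate ED by dividing every branch length by its number of descendant species and summing from root to tip. Then I'll plot old scores against new to see which group shifts, and send the panel a ranking by median ED, with how often each species makes the 25.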